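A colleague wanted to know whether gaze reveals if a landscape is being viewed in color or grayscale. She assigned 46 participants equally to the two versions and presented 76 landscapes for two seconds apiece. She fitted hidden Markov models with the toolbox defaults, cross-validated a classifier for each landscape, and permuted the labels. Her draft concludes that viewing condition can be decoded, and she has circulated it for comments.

Models fitted to such short scanpaths change with their random initialization, and the draft rests on a single set of them. A different seed could remove the significance despite the averaging over landscapes. Her permutation test offers no reassurance on this point, as every shuffle inherited the same fits.

Before submitting, she should name at least ten seeds and repeat fitting, classification and testing under each, with state number and order held consistent. She should start from one principal component and learn it, the common scaling and the classifier on training participants only. Each seed needs around 2,000 participant-level shuffles. Their mean belongs near 50%, and a substantial excess should prompt a check for leakage.

The revision should show mean accuracy, median accuracy, empirical chance and p for every run. If all support decoding, she can call it computationally stable, though not replicated. If they split, she should call it fragile. In either case, fixation counts and durations deserve a comparison, because color could influence gaze in ways this classifier misses.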